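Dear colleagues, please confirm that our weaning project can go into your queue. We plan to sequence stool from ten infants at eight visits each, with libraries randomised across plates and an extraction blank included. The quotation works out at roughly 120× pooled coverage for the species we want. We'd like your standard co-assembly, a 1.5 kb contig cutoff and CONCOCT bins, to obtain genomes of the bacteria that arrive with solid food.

The randomisation and blank are fine. Our question concerns the quoted depth, which has to stretch across eighty separate estimates. An estimate based on very few hits is largely chance, and the usual device of adding a little to each value before taking its logarithm distorts the lowest values most.

Your samples average 1.5×, and newly arriving species may sit well below that. CONCOCT fits Gaussian clusters to profiles transformed in this way, so it could break up or contaminate the very genomes you want.

At a fixed price, more visits can mean worse bins from a coverage-based tool. The evidence is from simulations, other facilities have had mixed results, and newer software may suffer less. Before we book the run, please simulate an infant-like community at 120× across 5, 10, 20, 40 and 80 samples, and compare precision, recall and adjusted Rand index.

If CONCOCT suffers, you could submit one sample before weaning and one after from each infant, giving 20 at 6×. We would co-assemble but map each separately. That risks missing brief colonisers, so for your aim we would prefer to keep all 80 and use MetaGen. It models each contig's raw counts as multinomial, and can make good use of the additional visits. We would then assess its bins with single-copy genes.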